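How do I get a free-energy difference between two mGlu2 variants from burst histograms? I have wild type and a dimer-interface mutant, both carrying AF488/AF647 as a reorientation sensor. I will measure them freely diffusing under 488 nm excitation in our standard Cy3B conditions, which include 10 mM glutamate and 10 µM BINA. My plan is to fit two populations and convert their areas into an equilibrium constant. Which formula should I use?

Lower BINA to 1 µM before collecting these histograms. It produces fluorescent background at 488 nm, so the dose that suits Cy3B can bury AF488 bursts and distort the very areas your calculation needs. With saturating glutamate, 1 µM keeps bursts identifiable and normally reorients mGlu2 fully.

1. Make each sample with 30 to 100 pM receptor, 10 mM glutamate and 1 µM BINA. A suitable buffer is saline at pH 7.4 with 0.005% LMNG, 0.0005% CHS and 0.005% GDN. Use BINA stock at one tenth the usual strength to preserve the solvent fraction.

2. Measure ligand-containing and ligand-free blanks at your acquisition power. Rates should be comfortably beneath the search threshold, around 6 kHz if you allow 0.16 ms between photons. The warning about BINA rests on one setup and has no published magnitude that I know of, so trust your blanks.

3. Apply corrected counts = raw counts − background rate × burst duration for every condition and channel. Leftover donor background pulls FRET down and pushes stoichiometry up, which can misassign molecules. Correction does nothing for bursts you never found.

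4. Test 1 against 10 µM using green-excited reorientation versions of both variants. This matters particularly for the mutant, since 1 µM is only a working value. Do not substitute a closure sensor, whose response is already near its limit with glutamate. If the active fractions differ, titrate for a dose that both saturates and gives an acceptable blank. If none exists, use a redder donor.

5. Fit the active fraction f. For two states, ΔG = −RT ln[f/(1 − f)], and ΔΔG is the mutant value minus the wild-type value. The estimate becomes unreliable as f nears zero or one. Compare with Cy3B results through populations instead of peak positions, and state each dose.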